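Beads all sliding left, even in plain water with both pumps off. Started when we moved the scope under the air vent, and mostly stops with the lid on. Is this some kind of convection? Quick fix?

Yes, it's almost certainly the vent. The draught drags the water surface and drives convection through uneven evaporation and cooling, which is why the lid helps.

- Keep the lid on and seal its edge with Parafilm, leaving room for any tubing.
- Put a cardboard or acrylic box around the stage, and deflect the vent if you can.
- Let the sample reach room temperature, then wait about ten minutes after loading.

Record the beads in plain water for a minute to check that they now just jiggle. If some drift remains, watch one stuck to the bottom. If that moves too, the stage is drifting thermally. If only free beads move, clamp the tubing to stop siphoning and check the level. Failing that, move the scope back.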